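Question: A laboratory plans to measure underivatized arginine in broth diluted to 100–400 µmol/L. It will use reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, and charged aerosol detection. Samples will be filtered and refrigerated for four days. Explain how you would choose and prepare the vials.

Model answer: Quantifying by one peak invites the question of what else lies under it. Species that travel together are read as one, as when an opened circular plasmid lands on a linear plasmid's gel band. That error requires overlap. In HPAEC-IPAD there is overlap, because arginine is barely retained. Unwashed glass adds an early peak that grows in storage and inflates the result, which is why that method needs stored water blanks.

Here, the ion-pairing gradient retains arginine and separates it well from early peaks, so the vial signal isn't integrated with it. The samples are also well above the quantification limit of about 10 µmol/L. I would use ordinary glass vials as supplied, refrigerate them as planned, and calibrate normally, with no special washing.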